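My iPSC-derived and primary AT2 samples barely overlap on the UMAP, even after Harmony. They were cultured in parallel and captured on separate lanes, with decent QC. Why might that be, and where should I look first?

Most likely they really differ. iPSC-derived AT2s are usually less mature and more proliferative than primary cells, even when cultured in parallel. Lane is also confounded with source, so pushing Harmony harder could erase real biology.

Start with the uncorrected counts. Check that both express NKX2-1, SFTPB, SFTPC and LAMP3, then compare maturity (SFTPA1, SLC34A2, MHC class II), cycling (MKI67) and drift (CDX2, AFP, KRT5, KRT17). If both were on feeders, that may widen the gap, since MRC5 fibroblasts can lower SFTPC in iPSC-derived AT2s and turn some KRT17 positive. Lines may differ, so check by qPCR after a week with and without feeders. Next, compare only noncycling AT2s. If stress genes, depth or ambient RNA dominate the differences, suspect handling and correct that first. Any shared cell type, such as feeders, should overlap across lanes.

Mapping both onto fetal and adult lung references will tell you more than UMAP overlap. Next time, pool the samples across lanes and separate them by genotype.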